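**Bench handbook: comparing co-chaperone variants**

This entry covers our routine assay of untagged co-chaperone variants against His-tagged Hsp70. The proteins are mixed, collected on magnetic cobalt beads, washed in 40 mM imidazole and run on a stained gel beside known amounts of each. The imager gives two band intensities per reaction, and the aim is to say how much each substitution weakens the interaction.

1. Fix Hsp70 input, co-chaperone dose and handling, so that lanes are directly comparable.
2. Run each protein alone to establish background sticking and baseline Hsp70 retention.
3. Subtract background from co-chaperone pmol, then divide the variant's value by wild type's. This gives relative binding.
4. Chart recovered Hsp70 separately. Binding can protect it from washing off, so using it as a loading control can understate defects.
5. Normalize to that band only when independent repeats show it remaining at baseline, because then its fluctuations just reflect handling.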